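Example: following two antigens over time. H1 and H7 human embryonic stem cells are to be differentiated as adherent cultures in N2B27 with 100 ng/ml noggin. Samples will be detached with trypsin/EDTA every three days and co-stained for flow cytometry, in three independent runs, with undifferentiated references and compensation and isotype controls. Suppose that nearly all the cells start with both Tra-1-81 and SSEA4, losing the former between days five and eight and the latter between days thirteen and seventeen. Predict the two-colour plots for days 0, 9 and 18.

Let's put Tra-1-81 on the horizontal axis and SSEA4 on the vertical, then lay our sampling days along the two loss windows. Day 9 falls one day after Tra-1-81 has gone and four days before SSEA4 starts to go. Day 18 falls one day after the second window closes. The windows are five days apart, so sampling every three days will catch the interval between them.

Now we compare the speed of the biology with the speed of harvesting. Tra-1-81 is a carbohydrate epitope carried on protein, so trypsin could remove some, whereas SSEA4 is a glycolipid and should resist it. To create a false single-positive population, a few minutes of digestion would have to reduce a bright signal to background, roughly a tenfold to hundredfold loss. Brief trypsinisation normally leaves stem cells clearly Tra-1-81-positive, and our undifferentiated references would expose such stripping. It might dim the signal, but it should not change the quadrant.

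We might also wonder whether SSEA4 lingers after its synthesis stops. At roughly one division every one to two days, dilution alone would take several days to a week or more to erase a bright signal. That could contribute to its late disappearance, but the supplied timings already describe surface antigen, so we should not add another delay. Staining takes around an hour, which is negligible beside these changes.

We therefore expect nearly all day 0 cells in the upper right quadrant, positive for both antigens. On day 9, the main cloud should sit in the upper left, Tra-1-81-negative and SSEA4-positive. On day 18, it should sit in the lower left, negative for both, perhaps with a small SSEA4-dim tail. The lower right should remain almost empty throughout. In both H1 and H7, we should see the population move left first and then down.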